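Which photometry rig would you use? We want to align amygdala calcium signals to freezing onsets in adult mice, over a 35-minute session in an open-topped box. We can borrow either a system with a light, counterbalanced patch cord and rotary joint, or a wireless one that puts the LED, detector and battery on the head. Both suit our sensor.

The rigs differ in how much the animal must support unaided. That matters whenever inactivity is the signal, because a subject easing a burden may look just like one responding to the stimulus.

With the wireless unit, some supposed freezing onsets could be moments when the mouse sets its head down, blurring your average. I can only suspect this for photometry. But wireless electrophysiology headstages, probably through their mass, can leave even adult males nose down or tilted, with the device against the floor or wall. Hand scoring can't then distinguish freezing from rest.

I'd take the cord, and confirm scorability before starting. Film habituated, unconditioned mice side-on for 35 minutes, connected and unconnected. You should see no propping, and no more immobility than daily variation explains. Otherwise, improve the support and try again. If neither rig passes, obtain freezing from a separate cohort without hardware and align the calcium signals to your stimuli.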